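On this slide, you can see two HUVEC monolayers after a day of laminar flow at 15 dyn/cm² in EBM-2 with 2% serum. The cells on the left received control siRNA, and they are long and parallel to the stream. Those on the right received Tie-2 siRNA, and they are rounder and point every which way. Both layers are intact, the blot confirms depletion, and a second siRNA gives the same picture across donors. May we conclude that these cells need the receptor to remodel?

Now, there is a time to worry about the basal medium, and that is when a knockdown seems to do nothing. VEGFR2 is the example to remember. Losing it impairs alignment and elongation in M199, supplemented or not, yet spares both in low-serum EBM-2, where shear nevertheless phosphorylates it. But look at our target. This is Tie-2, which cells require in either medium, and the defect is plainly visible. Nothing has been masked, so we need no second medium. We compare the channel summaries as usual and conclude that Tie-2 is required under these conditions.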